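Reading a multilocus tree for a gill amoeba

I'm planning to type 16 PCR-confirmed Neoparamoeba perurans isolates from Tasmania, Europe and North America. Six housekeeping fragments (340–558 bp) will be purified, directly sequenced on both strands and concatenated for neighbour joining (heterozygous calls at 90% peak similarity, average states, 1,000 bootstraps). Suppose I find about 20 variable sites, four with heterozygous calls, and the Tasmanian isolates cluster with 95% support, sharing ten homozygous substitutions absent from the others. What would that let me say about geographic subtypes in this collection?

The detail to check is the heterozygous coding. A 90% peak-similarity rule can score unevenly amplified alleles as homozygous, and averaging states gives different distances from ignoring those sites. That would matter if the Tasmanian group depended on ambiguous positions. Here, though, only four of about 20 variable sites have heterozygous calls, while ten homozygous substitutions unite the Tasmanian isolates and separate them from all the others. Those ten count the same under any coding. Recoding the four could alter branch lengths or shuffle close neighbours, but would not outweigh that split, which fits your 95% bootstrap support.

You can therefore say that the Tasmanian isolates form a distinct, well-supported multilocus subtype in this collection, distinguished from the sampled European and North American isolates by ten diagnostic substitutions. Across roughly 2–3 kb, those represent about 0.3–0.5% divergence, a small but consistent geographic difference. Whether Europe and North America also separate depends on their own branches. List the ten positions by locus alongside the tree.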